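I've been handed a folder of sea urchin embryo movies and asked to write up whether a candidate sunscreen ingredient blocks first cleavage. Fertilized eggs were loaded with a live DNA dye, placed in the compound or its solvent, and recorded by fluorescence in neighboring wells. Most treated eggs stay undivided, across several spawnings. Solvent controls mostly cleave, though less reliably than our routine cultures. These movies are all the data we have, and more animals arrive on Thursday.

Every egg I know about was illuminated. Neighboring wells got the same light, but that only cancels the harm if both groups are equally susceptible. The compound might make a tolerable exposure damaging. That would happen with every spawning, so the consistency doesn't reassure me. Above all, I need treated and control eggs that were never filmed.

I'll start by putting a number on the shortfall between filmed controls and routine cultures. It points to stress from imaging or handling, though perfect controls wouldn't have cleared the treated eggs.

On Thursday I'll split each fertilization four ways: compound filmed, solvent filmed, compound dark and solvent dark. All get the same dye, seawater, solvent concentration, temperature and timing. Leaving the dye out of the dark dishes would change two things at once.

Once normal embryos should have cleaved, I'll fix all four groups together and count divided embryos. I'll check that the blastomeres contain separate nuclei, since a furrow alone doesn't prove segregation.

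Then I'll calculate solvent minus compound cleavage, once for filmed eggs and once for dark ones. The filmed deficit minus the dark deficit estimates the interaction. Its standard error is roughly √Σ[p(1−p)/n] across the four groups, with p the fraction cleaved and n the number scored. I'll check that the spawnings agree before pooling.

Whatever deficit remains in the dark I can assign to the compound. If it vanishes, and the interval is tight enough to rule out a loss we'd care about, I'll report an imaging-dependent failure. A wide interval means more data.

If imaging matters, unlit wells on the stage will separate illumination from chamber conditions. I'll cut exposure or correct the chamber accordingly, then see whether cleavage returns.

For now my draft will read, "Fewer treated eggs cleaved during live imaging, which may reflect increased sensitivity to imaging." I can still describe chromosome movements in those that divided, noting that they are a selected subset.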